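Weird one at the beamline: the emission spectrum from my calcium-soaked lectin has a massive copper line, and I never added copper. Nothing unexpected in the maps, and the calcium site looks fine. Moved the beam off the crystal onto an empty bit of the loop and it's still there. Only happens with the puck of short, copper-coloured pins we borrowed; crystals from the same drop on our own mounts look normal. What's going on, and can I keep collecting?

The copper is almost certainly fluorescence from the borrowed pins, and yes, you can keep collecting. The line persists off the crystal and disappears with your own mounts, which clears both the protein and the drop. On these mounts the copper probably sits close enough to the sample to catch the beam's tails or scattered X-rays. Anything above the copper edge at 8.98 keV excites its lines at 8.05 and 8.90 keV, and solid metal needs very little stray beam to swamp the signal from a protein crystal.

Your diffraction data should be fine. Look through a few images across the rotation range for shadowing, raised background, or powder rings near 2.09 and 1.81 Å, which would mean the beam is clipping copper. If you see those, use a smaller aperture, centre on a part of the crystal further from the metal, or skip the affected angles. If the images and scaling statistics look normal, change nothing.

For any spectrum you want to publish or use to confirm the calcium, use a crystal on your own mounts, since the copper can saturate the detector and make the weak calcium line at 3.69 keV harder to measure. Note the pin type in the collection log so nobody later mistakes the peak for bound copper.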